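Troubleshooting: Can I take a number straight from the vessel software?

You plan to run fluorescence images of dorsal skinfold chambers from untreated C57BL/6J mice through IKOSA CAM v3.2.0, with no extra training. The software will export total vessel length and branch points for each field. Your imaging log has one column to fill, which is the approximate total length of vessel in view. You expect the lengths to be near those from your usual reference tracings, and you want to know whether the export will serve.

Use the exported lengths. Run the images as planned, confirm the scale, and set the values beside your reference tracings in the ordinary way. Then enter a rounded length for each field.

This software does have a serious problem in chamber images, and it arises when someone reports branch points. The tool was trained on chick membrane and fundus photographs, and in chamber fluorescence it can report up to about ten times the branches that a person counts. The likely reason is that it draws very thick vessels as meshes and sometimes marks a junction repeatedly. Anyone who needs a branch count should inspect the widest vessels first and have one person count by hand.

Your log asks only for approximate length, and your mice are untreated. In such chambers, the tool's total length is similar to that from hand tracing, even while its branch count is far too high. The branch column never enters your work, so counting junctions by hand would add nothing. Fill in the log from the length column.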